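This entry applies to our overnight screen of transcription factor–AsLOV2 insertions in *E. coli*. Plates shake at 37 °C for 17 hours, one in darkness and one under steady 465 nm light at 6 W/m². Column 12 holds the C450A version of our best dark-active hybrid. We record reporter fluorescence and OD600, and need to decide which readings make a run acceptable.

Seventeen unbroken hours of light is long enough to switch even C450A, which should be trusted only against brief exposure.

1. Expect illuminated column 12 to drop, perhaps tenfold, because 6 W/m² × 61,200 s supplies about 370 kJ/m². Demanding equal readings would reject good plates.
2. Judge runs by the insert-free factor, whose fluorescence per OD should stay high, because it has no sensor domain.
3. Measure well temperatures, because warming also turns hybrids off.
4. Run a duration series before calling any C450A construct unresponsive, because the threshold is unknown.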